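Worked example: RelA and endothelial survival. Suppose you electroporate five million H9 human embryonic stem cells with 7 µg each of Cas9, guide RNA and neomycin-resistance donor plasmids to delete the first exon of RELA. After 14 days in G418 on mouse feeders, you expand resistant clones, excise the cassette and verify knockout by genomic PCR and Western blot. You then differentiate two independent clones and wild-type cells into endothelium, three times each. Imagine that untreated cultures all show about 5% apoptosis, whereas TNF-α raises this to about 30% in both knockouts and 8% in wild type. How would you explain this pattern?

TNF-α sends two opposing signals through TNFR1. The receptor-bound complex activates NF-κB, chiefly RelA–p50, which induces protective proteins such as c-FLIP, cIAP2 and A20. A subsequent cytosolic complex containing FADD and caspase-8 can initiate apoptosis. Normal endothelium survives because the transcriptional response restrains that second signal, so losing RelA should matter little at rest and much more after TNF-α.

One alternative is that cutting, G418 selection and clonal expansion produced chromosomal abnormalities, which do arise in human embryonic stem cells. To explain these results, however, both independent clones would need to have acquired or inherited a change that leaves differentiation and basal survival intact while causing the same TNF-α sensitivity. That is unlikely. Common culture-acquired changes, such as gain of 20q11.21, also tend to protect against apoptosis. Karyotyping is sensible, but this possibility is a much poorer explanation than the verified knockout.

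Another concern is that deleting the first exon could leave a shortened protein made from a downstream start site. A Western blot with a C-terminal antibody addresses this. Even if a small amount escaped detection, residual activity would most likely soften the phenotype, leaving the direction of the conclusion unchanged.

The pattern is best explained by loss of RelA-dependent survival signalling. TNF-α adds about 25 percentage points of apoptosis in the knockouts and only about 3 in wild type, because the knockouts still receive the death signal but cannot adequately induce the genes that oppose it. The shared 5% baseline indicates that RelA is largely dispensable for survival under these resting conditions. Restoring RelA should bring apoptosis back towards 8%, and reduced induction of protective genes together with increased caspase-8 cleavage would confirm the pathway.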